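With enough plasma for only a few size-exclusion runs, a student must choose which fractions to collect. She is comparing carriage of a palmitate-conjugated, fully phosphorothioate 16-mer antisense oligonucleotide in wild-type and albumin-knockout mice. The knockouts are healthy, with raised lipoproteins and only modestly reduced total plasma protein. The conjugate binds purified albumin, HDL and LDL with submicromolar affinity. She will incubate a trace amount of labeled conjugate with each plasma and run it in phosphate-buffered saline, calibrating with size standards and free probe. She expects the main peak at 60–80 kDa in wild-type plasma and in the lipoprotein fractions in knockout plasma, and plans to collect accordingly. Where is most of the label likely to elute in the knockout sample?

Your prediction needs two things to be true: the conjugate must bind lipoproteins, and they must outcompete everything else left in the plasma. The purified-protein measurements establish the first. The second assumes that the three carriers you tested are the only important ones.

Could much of the label simply run free? A trace dose will not saturate its carriers, and even tenfold dilution on the column should leave HDL above a submicromolar dissociation constant. I would expect mostly bound label, and your free-probe run will help identify any that is released.

The competition is less certain. A trace ligand distributes according to each partner's site concentration divided by its dissociation constant. Even when raised, mouse HDL particles amount to perhaps a few tens of micromolar, with LDL far lower, although each particle may offer several sites. Albumin normally makes up about half of plasma protein, so a modest fall in the total means that other proteins have substantially replaced it. Tens of grams per liter remain, corresponding to several hundred micromolar protein.

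Those proteins are unlikely to be inert toward your probe. A fully phosphorothioate backbone binds many proteins, and palmitate adds a hydrophobic contact. Many abundant candidates, including transferrin, hemopexin, alpha-1-antitrypsin, fetuin and vitamin D-binding protein, run at or near albumin's position. For illustration, 200 µM of such proteins binding at 2 µM would capture more than twice as much label as 20 µM of HDL sites binding at 0.5 µM. Those affinities are unmeasured, and multiple HDL sites could tip the balance back, but raised lipoproteins clearly do not guarantee dominance. A 60–80 kDa peak identifies a size class, which can persist without albumin, and collecting only lipoprotein fractions risks discarding it.

My best expectation is that the main knockout peak will still lie around 60–80 kDa, near the wild-type position, carried by other proteins and accompanied by a larger lipoprotein share, chiefly in HDL. Collect continuously from the void volume through the free-probe position on the first run of each genotype, and count the label before pooling or discarding anything.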